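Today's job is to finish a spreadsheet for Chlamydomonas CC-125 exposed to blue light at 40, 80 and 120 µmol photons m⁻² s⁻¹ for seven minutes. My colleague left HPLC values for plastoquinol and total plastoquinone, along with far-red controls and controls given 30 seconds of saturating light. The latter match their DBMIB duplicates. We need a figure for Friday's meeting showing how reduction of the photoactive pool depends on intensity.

These numbers come from whole-cell extracts, which mix thylakoid and stored plastoquinone. Thirty seconds reaches the readily accessible part, but seven minutes probably allows exchange with storage. My samples could therefore approach two-thirds reduced while the saturating control sits near half, DBMIB agreement notwithstanding.

I will make F = plastoquinol/total plastoquinone the main plot, marking the far-red (F_ox) and saturating (F_red) levels. Underneath I will show 100 × (F − F_ox)/(F_red − F_ox) as an index, with its axis extending past 100%. Clipping it could flatten the very response we want to see.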